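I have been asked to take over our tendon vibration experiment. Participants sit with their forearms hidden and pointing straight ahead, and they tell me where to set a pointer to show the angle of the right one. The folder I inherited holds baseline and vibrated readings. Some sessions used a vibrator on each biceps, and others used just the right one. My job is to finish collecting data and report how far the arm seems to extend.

My first impulse is to pool everything, since nobody responds with the left arm. But those forearms are parallel, and in that posture the brain probably draws on the difference between their spindle signals. Vibrating the left too should take roughly a fifth off the illusion, some 2–3°. A pooled mean would depend on the mix of sessions, so I will separate them.

For new data, I need left vibration on and off in two postures: parallel, and swung outward 90° at the same elevation. Swinging it out should remove most of its influence. I will shuffle at least three repeats of each, contract both arms' flexors identically beforehand, and wait for baselines to return, because the illusion outlasts the vibrator.

With angles above horizontal, I will score baseline minus vibrated, then take each person's one-arm score minus their two-arm score. Is that gap larger with parallel arms? The posture-by-vibration interaction will tell me.

I should pilot this first. Those sizes come from a narrow base, young men judging the right arm, and I need my own paired variability to plan for a 2° effect.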